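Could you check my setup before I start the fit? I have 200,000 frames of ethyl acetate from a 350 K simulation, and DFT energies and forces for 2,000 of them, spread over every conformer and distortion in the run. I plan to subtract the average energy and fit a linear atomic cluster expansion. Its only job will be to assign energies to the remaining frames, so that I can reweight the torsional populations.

Go ahead and subtract the average. That choice causes trouble when a body-ordered linear model leaves its training range, where an unsampled barrier can turn into a false energy drop. For such work, you would fix the one-body terms to isolated-atom energies.

Your model will only score existing frames from a run that your training set already covers. This is interpolation, where mean-centering is reasonable and may even be slightly more accurate. Fit energies and forces together, check the errors on held-out stretches of the trajectory, and then reweight as planned.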